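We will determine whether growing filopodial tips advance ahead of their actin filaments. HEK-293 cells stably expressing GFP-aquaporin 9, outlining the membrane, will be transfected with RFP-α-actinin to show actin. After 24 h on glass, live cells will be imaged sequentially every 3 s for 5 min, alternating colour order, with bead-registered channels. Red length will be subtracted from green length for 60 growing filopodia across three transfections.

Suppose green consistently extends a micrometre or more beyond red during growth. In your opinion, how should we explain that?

I need to trace what each length represents. Green comes from a membrane protein, so it should reach the tip. Red marks actin only where α-actinin has entered the filopodium and bound in detectable amounts. But α-actinin is a long crosslinker that favours widely spaced filaments in stress fibres, adhesions and the cortex. Filopodial cores are tightly bundled by fascin, which tends to exclude it, so it is usually concentrated at the base and proximal shaft. Newly built distal actin can therefore be present without being red. That unlabelled stretch could easily be a micrometre or more, enough to explain the whole gap.

I might also worry about a probe disturbing polymerisation or missing tip filaments, as is sometimes suspected of LifeAct. There is no LifeAct here, though, and while excess α-actinin could alter bundling, its normal distribution already predicts this result.

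Then I come to imaging and subtraction. At a rough growth rate of 0.05 to 0.2 µm per second, a one-second delay between channels gives at most about 0.2 µm, and alternating the order reverses its sign. Bead registration deals with chromatic offset. So I believe the separation between the two labels, but neither precaution makes unlabelled actin visible.

I would explain the gap as most likely a distal actin bundle carrying little α-actinin, and would not take it as evidence that the membrane advances ahead of its filaments or is pushed out by water. To test that, I would fix cells during imaging and stain with far-red phalloidin, then repeat the movies with low levels of red LifeAct or F-tractin. I expect actin to fill most or all of the gap. Only a space that persisted with those more direct labels would support an actin-free tip.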